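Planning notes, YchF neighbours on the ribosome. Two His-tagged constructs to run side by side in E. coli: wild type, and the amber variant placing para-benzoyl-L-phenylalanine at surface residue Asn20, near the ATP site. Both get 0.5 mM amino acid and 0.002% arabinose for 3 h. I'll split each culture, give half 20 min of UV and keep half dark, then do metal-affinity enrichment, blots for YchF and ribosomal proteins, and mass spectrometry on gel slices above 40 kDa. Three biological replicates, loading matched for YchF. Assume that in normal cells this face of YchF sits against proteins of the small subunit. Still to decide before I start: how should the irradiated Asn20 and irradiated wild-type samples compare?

The signal begins with suppression of the amber codon by the orthogonal synthetase and tRNA. Chains that terminate at position 20 are too short to contribute, so full-length variant should carry the cross-linker. Its yield will probably be lower than that of wild type, which matching the YchF loading largely handles.

The variant must then bind ribosomes. A bulky residue at a contact face could weaken or redirect binding, but it would have to abolish most binding or create a competing site to change the expected pattern. One surface substitution in a roughly 40 kDa protein is more likely to alter efficiency modestly. Proximity to the ATP site makes an ATPase or co-sedimentation check useful before detailed mapping, but gives no particular reason to expect failure.

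On irradiation, only a minority of molecules will capture a protein, while others remain free or react with ribosomal RNA. Adducts still within ribosomes would be lost if the lysate were ultracentrifuged and the pellet discarded, but ordinary clarification leaves them available for enrichment. Uncross-linked ribosomal proteins can co-purify with either construct, although most run well below 40 kDa. The main exception is S1, which can appear in the upper slices without any cross-link. These losses and backgrounds affect yield and individual assignments without erasing the contrast.

The irradiated Asn20 sample should therefore show extra YchF-containing bands, mostly around 50–70 kDa, that also react with antibodies to small-subunit proteins and are enriched for those proteins by mass spectrometry. Irradiated wild type should show essentially only unshifted YchF and background, resembling both dark samples. It binds ribosomes too, but has no incorporated benzophenone, and the free amino acid cannot efficiently join two proteins under long-wave UV. The comparison is sound as planned, with neighbours identified by their dependence on both the substitution and irradiation.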